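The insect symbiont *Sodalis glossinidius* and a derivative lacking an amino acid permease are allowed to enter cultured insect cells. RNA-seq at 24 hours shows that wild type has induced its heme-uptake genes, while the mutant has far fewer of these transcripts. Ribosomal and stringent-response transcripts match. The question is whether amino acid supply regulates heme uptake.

Sequencing measures a share, p = transcript amount / total RNA. Shrinking all amounts together leaves p unchanged, so ordinary housekeeping shares cannot prove activity. If wild type raises a minor regulon k-fold while a quiescent mutant keeps its starting profile, the mutant-to-wild-type ratio is about 1/k there and 1 elsewhere. Specific repression predicts the same.

The explanations diverge for an unrelated inducible reporter, which only quiescence silences. Therefore, induce one in both strains inside the cells, early and at 24 hours. If only the mutant loses its response, yet remains viable, infer quiescence.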